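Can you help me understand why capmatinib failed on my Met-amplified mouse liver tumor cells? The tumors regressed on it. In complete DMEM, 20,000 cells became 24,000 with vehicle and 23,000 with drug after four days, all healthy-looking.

Capmatinib hasn't had a fair test, because your vehicle cells barely grew. Going from 20,000 to 24,000 is about a quarter of a doubling in four days. Met inhibition often mainly arrests cells, so even complete arrest would have lowered the final count by only 17%, and your 1,000-cell difference is within counting error. The tumor regressions remain the better evidence.

My first suspect for the stall is missing HGF. Met-amplified cells can still depend on ligand, which liver stroma supplies and ordinary serum may not adequately replace. With Met idle, the cells could look healthy while giving the drug nothing to inhibit. The fix would be recombinant mouse HGF, refreshed every two days. Try 25, 50 and 250 ng/mL and keep the lowest dose that sustains growth and amplification. Other amplified lines need no HGF, and it can blunt their drug response, so check yours before adding it routinely.

Next is plating density, which becomes the favorite if the same cells grow well in the same medium in their maintenance flask. Twenty thousand cells can nearly fill a 96-well but are sparse in a six-well, so try three densities and aim to start at 20 to 30% confluence. Third, freshly isolated liver tumor cells often need more support than plastic and DMEM provide, and collagen I coating is an easy first step.

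To separate these, grow cells with and without HGF, on plastic and collagen, each with vehicle or 100 nM capmatinib. Count at dosing as well as at the end, since poor attachment can hide real growth. Alongside, blot for phospho-Met and total Met in untreated cells and after 15 minutes of HGF, with or without two hours of drug pretreatment. If HGF restores phosphorylation and growth, and capmatinib blocks both, you have your answer. Strong phospho-Met without HGF points toward density or matrix.

Once controls double at least twice, run a full curve from about 0.1 nM to 1 µM, comparing drug with vehicle at the same HGF level. If they grow but remain insensitive, recheck Met copy number, because nonamplified cells can take over. If nothing restores growth, start again from early stocks or fresh tumor as Matrigel organoids with HGF from the first day.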